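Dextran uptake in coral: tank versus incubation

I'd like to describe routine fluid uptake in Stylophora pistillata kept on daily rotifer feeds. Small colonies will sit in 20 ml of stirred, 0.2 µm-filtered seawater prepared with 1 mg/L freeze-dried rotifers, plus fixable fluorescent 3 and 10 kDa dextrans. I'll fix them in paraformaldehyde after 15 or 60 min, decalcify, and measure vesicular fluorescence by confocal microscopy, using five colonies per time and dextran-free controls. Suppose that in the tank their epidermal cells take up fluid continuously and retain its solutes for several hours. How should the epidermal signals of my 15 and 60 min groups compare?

What I'd be measuring is dextran that has entered vesicles, stayed there and survived fixation. With continuous uptake and retention for several hours, little should leave within an hour, so the signal should accumulate. If there were no uptake, I'd see only background and perhaps some surface staining at both times.

I do wonder whether dissolved rotifer material could switch on endocytosis, so that I'd be recording a response to the medium. At 1 mg/L, though, the whole 20 ml receives just 20 µg of dry rotifer. That is roughly 0.5 mg of carbon per litre even if it all dissolved, and only part will. Ordinary seawater already holds roughly 1 mg/L of dissolved organic carbon, and a fed tank often holds more. Corals can sense dilute food cues, but these colonies meet the same food daily, and their epidermis is already taking up fluid continuously. To erase the difference between my groups, the supplement would have to provoke a large early burst followed by near shutdown. I see no reason to expect that from such a modest, familiar addition.

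Could something else hide the increase? Coral fluorescent proteins and dextran caught in mucus could add a constant offset, compressing the ratio. The dextran-free colonies let me subtract the former, and measuring only intracellular vesicles largely excludes the latter. Neither should swamp a clear vesicular signal.

I therefore expect the 60 min group to be clearly brighter than the 15 min group for both dextrans, with roughly four times the background-subtracted, integrated vesicular fluorescence per area of epidermis. A short delay in crossing the mucus would raise that ratio somewhat, while vesicle number may rise less because vesicles fuse. I'd compare each dextran with itself at the same unsaturated settings and read the increase as accumulation through routine uptake.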